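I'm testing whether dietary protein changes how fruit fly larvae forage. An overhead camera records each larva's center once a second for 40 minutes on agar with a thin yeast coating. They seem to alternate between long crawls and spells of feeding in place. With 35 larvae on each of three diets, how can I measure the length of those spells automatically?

The tempting tool is a Gaussian hidden Markov model of log speed. However, a single lurch or centroid jump can outweigh its reluctance to switch, cutting one spell into several. Heavy-tailed emissions limit that frame's influence.

Track an immobilized larva to measure noise, and describe each frame by asinh(value/noise) of speed and acceleration. When consecutive velocities have a negative dot product, record a reversal and compute acceleration from their sum instead of their difference. Leave out turning angle, which means little in a nearly stationary larva.

Give each state a reversal probability and a bivariate Student's t density, proportional to (1+q/5)^(−3.5). Here q is the squared Mahalanobis distance from the state mean, using 0.6 times the covariance. Start from two slightly different speeds and alternate forward-backward with weighted moment updates. Keep one shared covariance and a fixed switching probability of 1/86,400 per frame until convergence, then free both for one pass.

This recipe comes from nematodes, so compare the labels with your videos. Also try 1/300 and report both, since spell lengths depend on this setting.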